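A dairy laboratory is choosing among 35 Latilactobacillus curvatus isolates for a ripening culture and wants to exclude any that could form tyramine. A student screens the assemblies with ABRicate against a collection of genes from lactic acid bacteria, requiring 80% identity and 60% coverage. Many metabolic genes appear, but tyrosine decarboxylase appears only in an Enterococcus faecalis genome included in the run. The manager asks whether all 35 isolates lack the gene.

**1. Do the results establish absence?**

No. If the collection represents the gene with another species' version, the L. curvatus version may fall below the cutoff in every carrier. The metabolic hits test different references, and the Enterococcus hit shows only that its own version is detectable.

**2. What should the student do next?**

Above all, she should screen a known L. curvatus carrier with unchanged settings. A miss makes all 35 negatives uninformative. She should also look up the reference's source species, annotate the assemblies with Bakta, and align candidates to a verified L. curvatus tyrosine decarboxylase to exclude related enzymes. Any new cutoff must separate known carriers from non-carriers.

**3. What can the manager be told meanwhile, and why be cautious?**

Carriage is still undetermined. With VFDB, these thresholds can overlook ail in all Yersinia enterocolitica carriers, despite detecting other virulence genes and Y. pseudotuberculosis ail. Reference divergence is only the probable explanation there, and the same-species control will show whether this dairy screen has a similar blind spot.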